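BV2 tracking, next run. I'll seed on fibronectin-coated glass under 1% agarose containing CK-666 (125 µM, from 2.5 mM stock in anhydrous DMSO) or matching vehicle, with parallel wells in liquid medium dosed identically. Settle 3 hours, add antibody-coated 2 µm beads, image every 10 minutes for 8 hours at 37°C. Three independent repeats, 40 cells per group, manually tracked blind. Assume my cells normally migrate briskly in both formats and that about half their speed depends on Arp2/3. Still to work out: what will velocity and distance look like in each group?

If half the speed depends on Arp2/3, CK-666 should roughly halve velocity and path length, provided the vehicle cells remain healthy. However, reaching 125 µM from a 2.5 mM stock is a 1:20 dilution, leaving 5% DMSO in every group. That is about 0.7 M, and ten to fifty times the usual 0.1 to 0.5%.

At this level, DMSO causes an initial osmotic shock and disturbs membranes, actin and adhesion. The cells will have had three hours of exposure before the first frame and eleven by the last. Matching the vehicle cannot rescue the comparison, because controls that barely move leave little speed for CK-666 to remove.

As planned, all four groups will probably show low velocities and short tracks, with progressive rounding, some death and a small or uninterpretable drug effect. Cells in liquid may detach and drift, while agarose will hold damaged cells in place. The fix is a 50 mM stock diluted 1:400, giving 0.25% DMSO, with matched vehicle and a solvent-free well. Vehicle cells should then migrate briskly in both formats, and CK-666 should reduce velocity and accumulated distance to roughly half of each format's control. Net displacement will also depend on any change in persistence.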